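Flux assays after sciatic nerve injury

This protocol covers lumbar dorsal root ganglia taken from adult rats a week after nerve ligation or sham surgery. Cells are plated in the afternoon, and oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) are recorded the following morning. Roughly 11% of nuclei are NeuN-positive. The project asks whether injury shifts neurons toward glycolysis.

1. Postpone purification, which can lose large neurons. Limited evidence suggests that neurons already dominate ECAR as well as OCR.
2. Wash spare uncoated wells several times shortly after seeding, because neurons detach more readily than their neighbors.
3. Run these beside mixed wells with identical injections. Include injured animals, since injury can activate glia.
4. Count with NeuN and DAPI to verify that neurons left and plenty of other cells stayed.
5. Calculate each non-neuronal share as (washed rate / mixed rate) × (mixed non-neuronal count / washed non-neuronal count), which corrects for cell loss.
6. Keep mixed cultures if neither share could explain the injury effect.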